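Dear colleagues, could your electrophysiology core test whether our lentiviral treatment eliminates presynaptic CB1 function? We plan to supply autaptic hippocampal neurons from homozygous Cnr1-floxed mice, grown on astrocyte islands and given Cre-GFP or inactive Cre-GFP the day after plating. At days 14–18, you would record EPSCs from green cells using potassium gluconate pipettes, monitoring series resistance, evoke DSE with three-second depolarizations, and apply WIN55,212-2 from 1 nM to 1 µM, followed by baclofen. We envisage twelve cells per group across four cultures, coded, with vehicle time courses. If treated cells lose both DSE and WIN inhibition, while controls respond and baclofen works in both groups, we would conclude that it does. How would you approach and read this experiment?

Because your conclusion rests on two responses disappearing, we would ask what else could remove them. Lentivirus, GFP and the culture conditions are shared with the inactive Cre group. Active Cre can have its own toxicity, but measurable EPSCs that baclofen still inhibits would show that release and its control by Gi/o proteins remain functional. The virus may also transduce astrocytes, but WIN inhibition at these autapses is expected to act directly on terminals, so glial recombination is an unlikely explanation for losing it entirely.

Whole-cell dialysis could weaken DSE, and some neurons produce little endocannabinoid. However, controls receive the same potassium gluconate solution and depolarization, and WIN bypasses endocannabinoid production altogether. Roughly two weeks should allow existing receptor to turn over, and any remainder would leave a residual response rather than a false success.

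WIN itself deserves thought because it is lipophilic, sticks to tubing and washes out slowly. Adsorption could lower the smallest doses, while carryover could blunt DSE in later cells. Both would show up in the interleaved, coded controls and would not selectively mimic a knockout. Lingering WIN may partly occlude baclofen in controls, so we would not compare the size of that response between groups. Baclofen matters most in treated cells, where there should be no WIN effect to occlude it. Direct calcium channel inhibition by WIN becomes a concern mainly at micromolar concentrations, and would again work against your conclusion. The vehicle time courses and series resistance monitoring cover solvent effects and rundown.

We would go ahead as planned. If treated cells lose both responses while controls respond and baclofen works in both groups, we would be confident that the treatment eliminates detectable presynaptic CB1 function in transduced excitatory neurons, with little risk of an artefact producing that whole pattern.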